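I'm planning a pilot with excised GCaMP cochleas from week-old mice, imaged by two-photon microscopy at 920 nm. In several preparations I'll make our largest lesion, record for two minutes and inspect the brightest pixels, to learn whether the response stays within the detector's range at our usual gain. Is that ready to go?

Your green channel will mix indicator light with changes in the tissue itself, which causes trouble when the sum is called calcium. Through a mouse's cleared skull, for example, running can produce calcium-independent brightening, possibly from vessel constriction. Damaged cochlear epithelium can also brighten without indicator, mimicking calcium's minute-long duration and sensitivity to the blocker PPADS. A calcium claim therefore needs identically ablated indicator-negative tissue.

You, however, are asking whether the total light overloads the detector. Tissue brightening may well contribute, but it belongs in that total, and knowing its share couldn't change your answer. Run the pilot as written, and keep the gain if the peaks stay comfortably below saturation.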